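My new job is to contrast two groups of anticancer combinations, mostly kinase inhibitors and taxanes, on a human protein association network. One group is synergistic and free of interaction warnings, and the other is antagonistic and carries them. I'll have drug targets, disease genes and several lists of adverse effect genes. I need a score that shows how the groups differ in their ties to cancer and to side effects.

Spreading each pair's signal through the network before scoring it matters most. I'll seed a random walk with the pooled targets, restart at 0.5, and run positive-tailed preranked enrichment on non-seed genes above the elbow of the sorted probabilities.

Plain path lengths put the synergistic group nearer disease and toxicity genes alike in most cancers. Enrichment mostly puts that group ahead on disease and the warned group ahead on general and liver toxicity, although cardiac and neural sets stay with the synergistic group. The contrast may reflect synergy or drug class. I'll compare normalized enrichment scores, cancer by cancer.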